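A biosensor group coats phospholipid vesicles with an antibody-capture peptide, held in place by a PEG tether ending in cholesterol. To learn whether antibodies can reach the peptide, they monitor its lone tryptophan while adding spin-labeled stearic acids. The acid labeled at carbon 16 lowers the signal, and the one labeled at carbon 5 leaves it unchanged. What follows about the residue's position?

Quenching requires proximity, so it reveals depth only if the quencher stays put. Carbon 16 wanders and probably visits the interface. A surface tryptophan can therefore be quenched, whereas a buried one should usually feel both labels. Hence this pattern fixes no depth.

Water contact separates the possibilities. Compare acrylamide quenching and emission spectra with and without vesicles. Strong protection plus a blue shift indicates burial, while continued quenching and emission near 350 nm indicate exposure. Since detached peptide also appears exposed, confirm binding with di-8-ANEPPS before assigning a surface position.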